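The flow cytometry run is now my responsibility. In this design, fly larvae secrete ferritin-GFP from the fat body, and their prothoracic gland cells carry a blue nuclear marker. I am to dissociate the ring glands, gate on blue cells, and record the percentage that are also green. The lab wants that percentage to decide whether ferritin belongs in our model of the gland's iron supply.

An empty green gate could wrongly eliminate ferritin. Per iron atom, it bears about a thousandth of tagged transferrin's label, and no detector can compensate if GFP obstructs entry.

I need glands with a deficiency to correct, so I'll knock down AGBE there, leaving trafficking intact. After a day or two in donor hemolymph, I'll look for less Alas and red autofluorescence than in plain medium. Ferritin gains indirect support if that improvement requires donors given iron, holds after their transferrin is depleted, and cannot be copied with free iron.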